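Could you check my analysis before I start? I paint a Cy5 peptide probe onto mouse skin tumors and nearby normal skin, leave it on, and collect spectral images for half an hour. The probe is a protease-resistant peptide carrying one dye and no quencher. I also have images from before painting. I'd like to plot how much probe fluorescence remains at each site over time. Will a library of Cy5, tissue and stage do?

Yes, it will. A second probe spectrum is needed when a quenched probe's intact and activated forms emit differently and sit together on unwashed tissue. Yours has no quencher and no activation step, so there are no such forms to separate.

Take tissue and stage references from the unpainted images. Get the Cy5 reference from painted tissue, with its autofluorescence subtracted. Unmix using nonnegative weights, total the Cy5 signal at each site, subtract the prepainting value and divide by area. Plot that against time as remaining probe fluorescence.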